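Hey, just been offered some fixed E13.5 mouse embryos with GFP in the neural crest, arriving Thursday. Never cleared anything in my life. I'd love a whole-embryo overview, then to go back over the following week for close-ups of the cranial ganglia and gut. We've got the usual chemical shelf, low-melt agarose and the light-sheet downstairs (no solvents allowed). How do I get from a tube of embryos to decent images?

I'd use the original CUBIC protocol, which is water-based, forgiving and preserves GFP well. You'll probably only need to order Quadrol. Try one embryo first, keeping the rest dark at 4 °C in PBS with 0.02% azide. Both recipes are by weight, in water.

- On Thursday, wash in PBS and photograph the GFP as a baseline.
- Rock in reagent 1 (25% urea, 25% Quadrol, 15% Triton X-100) at room temperature, half strength overnight, then full strength for three to four days until translucent. The liver may stay brown.
- Wash in PBS for a day, then embed in 2% low-melt agarose.
- Soak in reagent 2 (50% sucrose, 25% urea, 10% triethanolamine) with 1% Quadrol added, half strength overnight, then full strength for two days.
- Image in the same solution at 488 nm, using 2 to 5× and 5 µm steps for the overview, then 10 to 20× and 1 to 2 µm steps for close-ups.

GFP can fade over days in reagent 2, and the added Quadrol should brighten it and slow that loss. Protection is partial and may differ in embryos, so keep exposure low, store them dark in that solution and recheck one field each session. If it dims, take close-ups within a day or two, or store in PBS and re-equilibrate between sessions. If the liver shadows the gut, dissect the gut out.

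Check that the light-sheet handles a refractive index near 1.48, and measure your final mix. If it doesn't, or Quadrol is delayed, ScaleS4 (about 1.44) uses shelf chemicals, though the centre will be hazier.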